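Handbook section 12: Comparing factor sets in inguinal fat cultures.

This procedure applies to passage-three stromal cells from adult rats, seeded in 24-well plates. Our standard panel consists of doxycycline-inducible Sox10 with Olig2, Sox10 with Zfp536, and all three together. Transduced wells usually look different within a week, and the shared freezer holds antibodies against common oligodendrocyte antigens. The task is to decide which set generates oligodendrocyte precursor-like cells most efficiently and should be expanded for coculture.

1. Add vector-only and Sox10-only wells under identical conditions, and disqualify ranking markers common in either. Sox10 alone yields dividing, flat, O4-positive cells, so O4 exaggerates success. Untreated cultures already contain O1, CNPase and some MBP and MOG.

2. Supply doxycycline continuously in serum-free medium with EGF, bFGF and PDGF-AA, because the phenotype can depend on the transgenes for months.

3. Wait until about weeks four and six to fix matched plates (4% paraformaldehyde, ten minutes). Early shape changes are not conversion, which first becomes visible at three to four weeks.

4. Label nuclei and myelin-associated glycoprotein (MAG), permeabilizing as the antibody requires. MAG is the deciding stain because naive cells lack it and converting cells acquire it unusually soon. Reserve O4 for unpermeabilized companion wells as secondary evidence.

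5. Define MAG positivity from the vector-only background, and tally only positive cells with a small soma and branched processes. Shape is insufficient alone, since Sox10 with Olig2 causes some branching with little MAG.

6. Capture each well in full. Young colonies are few, and no sampling scheme has been validated.

7. Order the sets by 100 × tallied cells / intact nuclei, using Sox10 alone as the reference. Log colony counts and the Sox10-positive fraction, which can climb severalfold in the first two weeks, so that expansion is not mistaken for new conversion.

8. Confirm the winner's identity. Untranslated-region primers distinguish endogenous Olig2 from the transgene, connexins 29 and 47 support the lineage, and ensheathment of multiple axons shows function. Assay periaxin and myelin protein zero, because MAG also occurs in Schwann cells.

9. Remove doxycycline for two weeks to learn whether the new state holds.

These criteria derive from one laboratory's qualitative staining. Inspect your own controls on every run, and reestablish markers and timing for any other cell source.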